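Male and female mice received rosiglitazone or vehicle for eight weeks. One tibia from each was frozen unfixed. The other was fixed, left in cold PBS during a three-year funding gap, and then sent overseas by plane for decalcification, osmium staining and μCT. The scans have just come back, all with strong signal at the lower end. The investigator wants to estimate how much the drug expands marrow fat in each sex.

**Question 1. Scoring every cortex as intact or ruptured matters most here. How is it done, and why?**

Mask the group identities, adjust contrast until the decalcified wall is visible, and scroll through each bone, concentrating on the proximal shaft. A rupture is a split with missing or escaping marrow. Vascular canals and scant staining alone do not qualify. Finish scoring before interpolating contours, which can cover a breach.

Simply thresholding everything treats lost marrow as leanness and can make a large drug effect non-significant. The strong distal signal offers no assurance, because it survives proximal rupture.

**Question 2. How can the investigator tell what any damage has done to the measurements?**

List each bone's storage duration, journey and batch, and tabulate ruptures by treatment, sex and handling. Unequal rates can manufacture differences as well as mask them. This local check matters because the evidence implicating storage and flying is limited and proves neither responsible.

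Measure proximally from growth plate to tibia-fibula junction, and distally beyond it, with one threshold inside the cavity. Calculate fat volume as voxel count × voxel volume, and percentage as 100 × fat volume / marrow volume. The percentage is also biased, since drained space still counts as marrow volume.

Compare ruptured and intact bones of the same sex and treatment. Expect reduced proximal and total fat alongside similar distal fat.

**Question 3. What belongs in the final report?**

The primary proximal and total estimates come from intact bones. Distal estimates may include ruptured bones when that region is undamaged and the comparison supports it. Give sample sizes by region and display ruptured specimens separately.

If, say, every treated female bone is ruptured, that group's proximal and total values are lower bounds, and a null result cannot rule out an effect. There is no established correction factor. Check the conclusion by qPCR for Adipoq and Fabp4 in the frozen tibiae, remembering that expression need not mirror volume.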